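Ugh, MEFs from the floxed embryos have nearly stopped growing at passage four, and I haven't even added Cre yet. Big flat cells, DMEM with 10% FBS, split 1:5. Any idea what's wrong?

They have most likely senesced. Big flat cells that stall around passage four to six are typical of primary MEFs grown in room-air oxygen, which causes cumulative DNA damage. Splitting 1:5 makes it worse, since they dislike being sparse and use up more doublings per passage. You are unlikely to rescue this culture, so thaw an earlier vial or make fresh cells from E13.5 embryos.

Next time, split 1:3 at about 80 to 90% confluence, feed every two or three days, and keep trypsinization brief. Grow them in 3% oxygen if you can, as that greatly delays senescence. Freeze plenty of vials at passage one, add Cre by passage two, and finish experiments by about passage four. Cre itself can slow growth, so include Cre-treated wild-type cells as well as floxed cells given a control vector.

The other causes worth checking are mycoplasma and poor medium, particularly a new serum lot or old glutamine. Run a mycoplasma PCR on spent medium and discard the culture if it's positive. Then compare early-passage cells in your current medium and in fresh medium with a proven serum lot. If both grow well, passage age is the answer. Senescence-associated beta-galactosidase staining on a subconfluent well can support the diagnosis, though it won't tell you the cause.

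If floxed cells repeatedly stall before wild-type littermate cells handled identically, check expression of your gene, since some floxed alleles are hypomorphic, especially with a retained neo cassette.

For long-term work, immortalize early cells with SV40 large T antigen or a 3T3 protocol, then add Cre to get matched pairs. Both routes usually compromise the p53 pathway, so stay with primary cells if you study proliferation, senescence or DNA damage.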